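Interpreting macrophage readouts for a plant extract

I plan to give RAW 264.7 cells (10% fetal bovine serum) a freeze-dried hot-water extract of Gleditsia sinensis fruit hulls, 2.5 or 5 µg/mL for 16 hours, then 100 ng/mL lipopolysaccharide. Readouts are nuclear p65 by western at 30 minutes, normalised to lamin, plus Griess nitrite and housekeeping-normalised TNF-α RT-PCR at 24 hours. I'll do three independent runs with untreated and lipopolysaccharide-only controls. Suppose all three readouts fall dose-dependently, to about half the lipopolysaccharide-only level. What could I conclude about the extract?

Let's start with what this assay assumes. It works most simply with a clean, soluble compound that leaves cells healthy, doesn't disturb detection and doesn't stimulate macrophages itself. We have a crude mixture, so we should consider each of those properties.

Gleditsia hulls are rich in saponins, which can damage membranes. Could we simply be losing cells? Halving the cell number could halve nitrite, but it wouldn't itself halve p65 per lamin or TNF-α per housekeeping transcript. We would need widespread dysfunction among the survivors. At 5 µg/mL of total extract, large saponins would be at roughly a micromolar or so, with 10% serum binding some of them. That makes damage an unlikely explanation for the whole pattern, and a parallel viability measurement would check it easily.

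Could plant colour or reducing compounds distort the Griess reaction? At this concentration, they are unlikely to remove or mask half of a typical nitrite signal of tens of micromolar. Nor would that explain the western and RT-PCR, which rely on different chemistry.

Could the extract stimulate the cells first and leave them tolerant? Endotoxin survives hot water, and 16 hours is long enough for tolerance to lower all three readouts. To deliver roughly 0.1–1 ng/mL, though, our powder would need 20–200 parts per million of active endotoxin. That is possible for a contaminated batch, but we have no evidence of it. An endotoxin measurement and extract-only wells, sampled early for TNF-α, would address it before we claim a mechanism.

We could conclude that pretreatment with this extract dose-dependently dampens the lipopolysaccharide response in RAW 264.7 cells, roughly halving nuclear p65, nitrite and TNF-α mRNA. That is reasonable evidence of anti-inflammatory activity in culture, consistent with reduced NF-κB signalling. We would not yet have identified the active constituent or its target, or shown that less TNF-α protein is secreted.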